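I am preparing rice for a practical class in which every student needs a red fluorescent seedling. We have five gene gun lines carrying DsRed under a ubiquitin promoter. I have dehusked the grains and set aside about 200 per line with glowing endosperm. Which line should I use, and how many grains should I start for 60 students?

First germinate about 30 glowing grains and some dark ones from every line, and score each seedling against its own endosperm. The tissues share inserts but need not both express them, even with your promoter and a tidy 3:1 grain ratio. Bombarded wheat loses around one expected seedling in ten, unevenly, and some lines lose all. Only your check will give the rice figure.

Choose the line with the highest proportion of glowing grains yielding red seedlings. Divide 60 by that proportion, add spares for chance and failed germination, and confirm fluorescence before class.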